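Watch neurons in the mouse dentate gyrus grow more active over several weeks, and you might hastily call it learning. But strong expression of the slow calcium indicator used to watch them makes these cells more excitable, possibly by buffering calcium, and can even cause seizures. The general point is that a reporter can change the very property it reports.

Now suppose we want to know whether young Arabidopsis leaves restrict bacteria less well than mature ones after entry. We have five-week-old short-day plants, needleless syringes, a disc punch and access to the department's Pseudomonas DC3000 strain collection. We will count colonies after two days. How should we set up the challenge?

Our reporter is the bacterium, and leaf defence corresponds to excitability. Here, however, the push is downward. Wild-type DC3000 makes coronatine, which probably suppresses salicylic acid defences even when we bypass the stomata. Mature leaves could lose their advantage, and we'd call the ages equal. An imager can dilute the indicator, but our reporter multiplies, so we change the strain.

Wild-type counts can match while a coronatine-deficient mutant grows more in young leaves. Not every lab sees this, so test it. Infiltrate an existing mutant and its parent separately, at OD600 0.0002, into both ages. Verify equal day-zero counts, sample at 48 hours, and judge basal resistance primarily from the mutant.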